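A separation sorts by one property, and cannot name the things that happen to share it. When plasma is sorted by size, a fatty-acid-linked oligonucleotide drug appears where albumin does, suggesting that albumin carries it. Yet that peak can remain when albumin is absent, possibly because another protein of similar size holds the drug. Removing the presumed source tests the assignment.

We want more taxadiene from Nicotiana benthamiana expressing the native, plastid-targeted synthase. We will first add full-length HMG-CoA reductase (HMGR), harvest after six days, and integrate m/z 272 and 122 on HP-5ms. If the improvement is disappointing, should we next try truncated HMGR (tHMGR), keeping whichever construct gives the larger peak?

This search rewards anything that enlarges a signal at one position. Where several substances contribute, optimisation can favour the wrong one.

- The size window corresponds to the retention window.
- Albumin corresponds to taxadiene, the presumed occupant.
- The possible second carrier corresponds to a leaf metabolite.
- Albumin-free plasma corresponds to leaves without the synthase.

Thus tHMGR could win while adding no taxadiene. Unlike the second carrier, the interference here is established. HMGR raises a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107, and tHMGR raises it roughly ten times as much.

Try the plastid pathway's entry enzyme, DXS, with geranylgeranyl diphosphate synthase instead, since these supply the native synthase and give real gains. Test every booster both with and without taxadiene synthase. Record full scans, check the peak's leading edge for the host compound's extra ions, 218, 203, 175 and 147, and resolve any overlap before ranking constructs.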